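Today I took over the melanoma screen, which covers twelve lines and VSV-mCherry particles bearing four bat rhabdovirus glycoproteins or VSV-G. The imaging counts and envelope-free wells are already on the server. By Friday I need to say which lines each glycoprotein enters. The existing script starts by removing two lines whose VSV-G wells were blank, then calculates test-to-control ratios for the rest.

My first thought was that those two cannot support the core, but they might simply refuse VSV-G at entry. I need to open their other wells. Repeatable mCherry above background with any bat glycoprotein would show that the core works, and that line stays in. If everything is blank, I can only write "unresolved".

The ratios must go as well, since weak VSV-G entry would masquerade as strong test entry. I will score each envelope, VSV-G included, against the same stock on a fixed susceptible line, at unsaturated doses.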